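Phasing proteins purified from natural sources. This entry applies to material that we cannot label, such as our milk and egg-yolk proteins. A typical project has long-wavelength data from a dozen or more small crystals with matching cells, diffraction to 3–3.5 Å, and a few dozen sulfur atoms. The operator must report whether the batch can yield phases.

A verdict based on AIMLESS alone may condemn a solvable batch, because residual scaling errors can conceal sulfur's roughly 1% differences.

1. Run every consistently indexed, unmerged data set through phenix.scale_and_merge with Friedel mates separate, since local scaling and anomalous weighting help preserve those differences.
2. Compare site searches from both merges before discarding crystals, because evidence for the benefit is still slim.
3. If signal remains faint, extend low-dose collection toward multiplicity in the hundreds and overall I/σ well past 100, as several dozen of each can fall short.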